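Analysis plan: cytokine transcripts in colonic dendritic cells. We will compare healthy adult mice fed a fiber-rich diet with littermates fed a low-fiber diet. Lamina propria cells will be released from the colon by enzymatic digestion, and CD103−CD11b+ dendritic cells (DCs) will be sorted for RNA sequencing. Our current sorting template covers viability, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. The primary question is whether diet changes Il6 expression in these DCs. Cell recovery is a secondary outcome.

The usual choice would be to sort CD64−CD24+CD103−CD11b+ cells into one tube. In mouse colon, however, about 30% of that gate is CD14+, comprising both real DCs and atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. These macrophages are rich in Il6, so a shift in their share could masquerade as altered DC expression. Dumping CD14+ cells would sacrifice a Th17-inducing DC subset. We will therefore read CD14 and CD26 together.

1. We will take the same colonic segment from every animal, since composition varies along the organ.
2. We will add CD14, CD26 and CD88 to the template, giving CD14 its own channel outside the dump.
3. Among live, lineage-negative CD45+MHCII+ cells, we will reject those positive for Ly6C, CD64 or CD88, then select CD11c+CD24+ and finally CD103−CD11b+ cells.
4. We will display CD14 against CD26. Staining controls will fix the boundaries, with CD103+ DCs marking CD14−CD26+ and conventional macrophages marking CD14+CD26−.
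5. We will collect CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− atypical macrophages separately. Only the two CD26+ fractions will enter the DC expression analysis.
6. Recovery will equal the parent gate count multiplied by the fraction in the two DC gates, measured for each mouse. No fixed percentage will be subtracted.

Before sequencing, we will verify identity on spare sorted cells. The DCs should look dendritic, ingest little zymosan and induce IL-17 in naive OT-II cells given peptide and TGFβ. The macrophages should be vacuolated and strongly phagocytic.

This classification rests on one laboratory's work in adult mice at steady state, and precursor tracing and full transcriptional profiling are still needed. If either diet inflames the colon, we will treat the assignments in that group as provisional.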